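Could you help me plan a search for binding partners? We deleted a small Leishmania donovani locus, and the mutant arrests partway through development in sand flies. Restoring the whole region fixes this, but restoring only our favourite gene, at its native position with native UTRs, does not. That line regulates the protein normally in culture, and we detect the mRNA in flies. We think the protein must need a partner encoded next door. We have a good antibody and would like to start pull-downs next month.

Use that antibody on parasites from flies first. Your partner hypothesis assumes that the protein was present in the gut and could not do the job alone. Yet a construct like yours can pass both of your checks and produce no detectable protein in the insect. Control is mostly post-transcriptional and may depend on both surroundings and genomic context. Evidence for this failure is limited and its mechanism is unknown, but you can test for it directly.

1. Infect one batch of flies in four groups, using wild type, the deletion and your two restored lines. Confirm that the whole-region line retains the original gene order and spacing, and match copy number if you can.
2. Collect the relevant part of the gut when wild type normally has the protein. Add a time before the arrest if expression has begun by then.
3. Perform immunofluorescence, with cultured single-gene cells processed alongside under identical settings. Incubating cultures in sugar or gut homogenate will not stand in for infection.
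4. Define background using deletion parasites from flies. Stage cells by morphology, independently of the antibody, then compare signal strength and percentage positive stage by stage.
5. Require the correct stage and cellular location, and judge the amount against your rescuing line. More mRNA measurements may explain a failure, but cannot establish success.

If the protein meets those requirements, the gene is insufficient in this background. Pull-downs then become reasonable, although a neighbour could contribute without binding it.

If the protein is missing from stages that stain in controls, suspect your construct. The whole region might rescue simply because it allows this one protein to be expressed. If your cells arrest before the expressing stage, you cannot tell whether the absence caused the arrest or followed from it.

With either negative result, sufficiency is still open and the failed rescue does not justify a partner search. Spend next month on a differently designed construct, and be wary of unregulated episomes, which can create phenotypes of their own.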